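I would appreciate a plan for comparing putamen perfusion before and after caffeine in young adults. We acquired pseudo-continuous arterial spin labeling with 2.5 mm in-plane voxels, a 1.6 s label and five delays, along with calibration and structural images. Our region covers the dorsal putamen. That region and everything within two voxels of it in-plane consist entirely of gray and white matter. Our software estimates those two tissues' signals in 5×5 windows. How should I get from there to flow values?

You can use the software as it stands. A gray and white matter model runs into trouble where its windows include cerebrospinal fluid (CSF), as they do at the cortex and choroid plexus. There, labeled water in the fluid is counted as gray matter signal, and a CSF column is needed. Your windows extend two voxels from their centers, and you have only tissue within that reach. An extra column would have nothing to estimate.

1. Align the gray matter (GM) and white matter (WM) fraction maps with each session's perfusion images. Inspect the putamen's edges, since a shift would give the regression the wrong proportions.

2. Account for label still in arteries. Fit every voxel's time course with the Buxton model plus 2·α·M0b·aBV·exp(−ATT/T1b), with that term switched on between arrival time ATT and ATT plus 1.6 s. In this expression, aBV is arterial blood volume, α is labeling efficiency, T1b is the T1 of blood, and M0b is its equilibrium magnetization. Remove the fitted arterial part from the data.

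3. For each delay, let the software solve ΔM = pGM·mGM + pWM·mWM by least squares. The 25 voxels provide the known fractions p, and the fit returns the pure tissue signals m. This deals with the mixing you do have, in which weakly perfused white matter dilutes the signal at the putamen's border.

4. Fit the kinetic model to the five mGM values, using your calibration image for absolute units. Estimate arrival time separately for each session, because caffeine may alter it as well as flow.

5. Review the fitted curves and residuals for motion or poor fits, then average flow over the same region in both sessions.

You can then analyze each person's change as a paired measurement and report the mean difference with its confidence interval.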